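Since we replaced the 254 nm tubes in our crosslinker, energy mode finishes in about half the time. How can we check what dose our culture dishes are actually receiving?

Measure it with a UVC radiometer calibrated for 254 nm, placed where the dishes sit. The shorter time is probably normal: energy mode stops when the internal sensor has accumulated the set dose, and new tubes can be twice as bright as worn ones. Your safety office or biosafety cabinet certifier may have a meter to lend.

1. With the unit unplugged, clean the internal sensor window as the manual directs, since dirt makes it underread and overdose your cells. Then run the lamps for about five minutes to stabilise their output.

2. Put the probe at dish height and use integrating mode, with the door closed and the interlock working. Run your usual setting three times, then half and double that setting. Agreement within about 10 to 20% is reasonable for UVC meters.

3. Repeat at the outermost dish positions, and mark an area where the dose is even.

4. If the error is consistently proportional, multiply your setting by the target dose divided by the measured dose. If energy mode is erratic but lamp output is steady, use time mode and have the sensor serviced. Seconds required equal the dose in mJ/cm² divided by irradiance in mW/cm².

Watch the units, because many displays count in 100 µJ/cm², making an entry of 20 equal to 20 J/m². Exposures lasting only a second or two are also less reproducible because of lamp start-up.

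Without a meter, iodide/iodate actinometry works in the dish itself. Irradiate fresh 0.6 M potassium iodide and 0.1 M potassium iodate in 10 mM borate, pH 9.25, then read at 352 nm in a 1 cm cuvette against unexposed solution. The dose in mJ/cm² is roughly 23 times absorbance times volume in mL, divided by area in cm².

For cells, remove lids and medium, since both absorb UVC. To confirm continuity with older experiments, repeat a familiar readout at half, usual and double your dose.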